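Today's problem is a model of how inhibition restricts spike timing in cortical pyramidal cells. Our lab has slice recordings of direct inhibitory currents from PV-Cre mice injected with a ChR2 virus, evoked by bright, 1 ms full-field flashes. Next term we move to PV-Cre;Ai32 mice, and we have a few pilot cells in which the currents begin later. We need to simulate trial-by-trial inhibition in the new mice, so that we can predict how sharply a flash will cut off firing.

A light-evoked current arises in stages. ChR2 depolarizes the axons, they reach threshold, transmitter is released, and receptors open. A reporter allele probably supplies less ChR2 than a virus, so threshold comes later. Under a strong flash, though, it can come equally late on every trial, and summing many axons should smooth what variation remains.

You may want to stretch the whole onset distribution, making it both later and wider. That would blur your simulated cutoff without justification. Adding a constant leaves a standard deviation alone: SD(L + c) = SD(L). So shift the distribution and keep its width.

Here is how you get the numbers. First, match flash duration, power, temperature, blockers and interval between groups. Second, measure L from flash onset to current onset on single sweeps, since an averaged trace hides variability. Third, plot L against sweep number, because drift inflates jitter. A shrinking amplitude need not mean that timing has changed. Fourth, calculate each cell's mean and standard deviation, and compare each measure between routes with a Mann–Whitney test and a confidence interval. Keep the two routes' latencies separate.

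Now let c be the reporter group's mean latency minus the viral group's. Draw each simulated onset from a viral cell's distribution and add c. Your model will predict a later cutoff, with no extra blur from onset timing.

Don't add an interposed neuron to explain the delay. If you doubt that the connection is direct, compare it with an established monosynaptic one recorded using the same expression route. If you see failures or increased jitter, vary the light power to test for marginal stimulation, and consider polysynaptic recruitment.

The evidence for unchanged jitter is limited to one pathway, so check it in your pilot cells. It may not hold for dim light, sparse inputs or other opsins.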